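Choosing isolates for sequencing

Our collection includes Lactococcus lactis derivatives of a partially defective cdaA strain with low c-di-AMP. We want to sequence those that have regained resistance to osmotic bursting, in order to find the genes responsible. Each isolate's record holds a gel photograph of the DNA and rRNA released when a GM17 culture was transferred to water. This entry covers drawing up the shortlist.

1. Retest before shortlisting. GM17 can make even the fragile parent look resistant, so existing faint lanes could send unchanged isolates for sequencing.
2. Dilute GM17 starters 1:100 into unsalted GY, because the final culture determines whether fragility shows. Use 13.3 g yeast extract, 13.3 g glucose and 10 mL 0.1 M K2HPO4 per liter. Heart infusion is no substitute, since it also protects.
3. Include the wild type and the cdaA parent as benchmarks. Add 0.2 M NaCl only to a second parent culture, to demonstrate rescue.
4. Grow at 30°C and harvest 1.5 mL at OD600 0.5, so that lanes represent similar biomass.
5. Remove broth by washing with 0.1 M potassium phosphate (pH 6.5) containing 10 mM MgSO4, then with a tenfold dilution. Save the washes to detect premature lysis.
6. Shock with 100 µL water, centrifuge within one minute, and electrophorese 20 µL of supernatant.
7. Shortlist repeatedly faint isolates only if the parent clearly releases more than the wild type. This check matters because the medium effect rests on limited, qualitative evidence.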